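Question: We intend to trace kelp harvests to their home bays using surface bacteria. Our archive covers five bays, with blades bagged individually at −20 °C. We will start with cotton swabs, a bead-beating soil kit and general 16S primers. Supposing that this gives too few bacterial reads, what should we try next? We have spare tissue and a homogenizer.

Best answer: Your target is a thin coating on a much larger source of amplifiable DNA. With that arrangement, extra force tends to release more of the bulk material, along with anything in it that hinders the assay.

Swabbing probably already spills chloroplasts from injured cells, and bead kits can carry more through. Homogenizing could consume your archive for extracts that are rich in host DNA and amplify only when diluted.

Try detaching the bacteria chemically, which works on frozen kelp and can cut chloroplast reads. Cover 1.5–5 g with sterile phosphate-buffered saline plus 1% of the detergent–enzyme product BFR Peroxyvir, and shake for two hours at 25 °C. Spin for 15 minutes at 300 × g, transfer the liquid, and spin that for 10 minutes at 10,000 × g. Extract this pellet with QIAamp Fast DNA Stool. Freedom from inhibitors counts for more than concentration, so keep even barely measurable extracts that amplify undiluted, and sequence blanks alongside.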